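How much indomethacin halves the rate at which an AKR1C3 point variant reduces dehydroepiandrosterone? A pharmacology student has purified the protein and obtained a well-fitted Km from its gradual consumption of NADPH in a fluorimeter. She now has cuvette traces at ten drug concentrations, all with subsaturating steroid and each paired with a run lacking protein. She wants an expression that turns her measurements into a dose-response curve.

Subtracting blank slopes is customary, but here background variation can exceed turnover, even with a sound Km. The calculated rate equals v + e/q, where v is true turnover, e the background mismatch between cuvettes and q the fluorescence per unit NADPH. Indomethacin lowers both v and q, so a faster-fading blank can make the result negative even with q perfectly calibrated.

Product obeys P = vt, which contains neither e nor q. Stop reactions at a time t within the linear range, measure P by GC-MS, and fit P/P_uninhibited = 1/[1 + ([I]/IC50)^h], with slope factor h.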